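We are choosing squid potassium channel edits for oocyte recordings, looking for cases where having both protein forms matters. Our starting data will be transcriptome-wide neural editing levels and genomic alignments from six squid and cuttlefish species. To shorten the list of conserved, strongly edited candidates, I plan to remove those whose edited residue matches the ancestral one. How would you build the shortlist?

Leave those candidates in. A match establishes only that G was tolerated before, and editability is probably valuable at some sites like yours. Across the transcriptome, compare G substitutions at recoding and synonymous edited sites. Labs obtain conflicting results, so vary species and ancestral editing calls separately. Then use the weak sites' recoding-to-synonymous ratio to bound how many strong sites must prefer G if editing adds nothing, and test for the implied substitutions against close and remote backgrounds. That evaluates the pool without identifying individual winners, so shortlist by conservation and editing strength, whatever the ancestry.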